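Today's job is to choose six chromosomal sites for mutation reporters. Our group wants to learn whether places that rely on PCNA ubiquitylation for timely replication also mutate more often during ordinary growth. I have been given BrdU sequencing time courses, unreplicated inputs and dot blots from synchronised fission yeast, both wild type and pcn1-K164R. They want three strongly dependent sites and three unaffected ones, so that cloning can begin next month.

Everything downstream depends on what I call dependent. If I rank sites by their delay in K164R, I may mostly rank their sensitivity to a faulty clamp. That allele slows overall replication in a way that loss of the ubiquitin ligase Rad18 does not. Its shortage of DNA-bound Polε also fails to appear in rad18Δ or in pli1Δ, which lacks the SUMO ligase. These files can show that the allele hampers replication, probably as a hypomorph, but no reanalysis will isolate ubiquitylation from them.

So my first and most important move is to request matching time courses for rad18Δ, rad18Δ K164R and pli1Δ, with the original pair alongside. The picture isn't uniform across labs, and I want to check our own bulk curves and Polε binding. I'll also ask for a ubiquitylation blot from denaturing extracts, because native lysis loses the signal.

Next I'll separate entry time from progression. A slightly late start would make every site look delayed by the clock, so my axis will be G, the dot-blot signal as a fraction of its value once replication is over.

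For each window of roughly 300 bp, I'll take depth-normalised immunoprecipitate counts over unreplicated input. That enrichment times G, divided by the window's fully replicated value, gives local completion. I'll fit it against G with a cumulative normal and read off each strain at 0.25, 0.5 and 0.75.

Then I'll rank by the lag in rad18Δ, keeping sites only if K164R lags too and the double is no worse. Sites affected solely in K164R come off the list. I expect candidates in late stretches between origins and unaffected sites near early origins, so timing itself will need controlling in the mutation comparison.

Before anyone clones, I want origin usage checked in hydroxyurea, plus evidence that rad18Δ has less PCNA on late S-phase chromatin and more gaps by labelled filling. Unfinished Okazaki fragments would explain that pattern, but I'll record this as a hypothesis.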